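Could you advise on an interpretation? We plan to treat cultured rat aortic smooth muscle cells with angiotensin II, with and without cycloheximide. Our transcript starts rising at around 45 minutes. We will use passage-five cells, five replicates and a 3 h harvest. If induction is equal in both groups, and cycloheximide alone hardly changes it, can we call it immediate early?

Your design leaves a long gap between the start of a response and its measurement, and whatever is transient can vanish in such a gap. People studying brown bacterial pigment can miss its precursor by analysing already dark cultures, probably because it has oxidised by then.

Your transient would be an early drop in induction. In cardiomyocytes stimulated with endothelin-1, that drop can be gone by 2 h, probably because cycloheximide activates stress kinases and prevents feedback repression. I can only suspect this in your cells, but it would make a protein-dependent transcript appear independent.

So one late match would not establish immediate early status, even with that inhibitor-only result. Report "cycloheximide-resistant at 3 h, class unresolved". Then sample untreated, angiotensin-only, cycloheximide-only and combined cultures at 45 minutes and 90 minutes too. An immediate early transcript should show under 20% inhibition from its first significant rise. An early loss of 20–80% would make yours probably second phase, regardless of later recovery.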